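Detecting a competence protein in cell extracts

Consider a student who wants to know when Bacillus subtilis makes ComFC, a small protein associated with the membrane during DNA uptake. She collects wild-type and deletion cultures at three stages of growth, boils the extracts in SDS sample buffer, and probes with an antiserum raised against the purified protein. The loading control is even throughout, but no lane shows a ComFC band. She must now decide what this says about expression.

An immunoblot signal arises only when a protein is extracted, enters the gel, transfers, and binds antibody. Boiling is meant to assist this process, yet it can eliminate the signal of a membrane-associated protein, including a globular one that purifies without detergent. The loading control may be unaffected, so the loss resembles a lack of expression. Aggregation is a plausible but unproven explanation, and the evidence is too narrow to predict how each homologue will behave.

The student should therefore repeat the blot with heated and unheated portions of the same extracts. Cells are sonicated on ice with protease inhibitors and mixed with reducing Laemmli buffer. One portion stands for 10–15 minutes at room temperature, and the other spends 5 minutes at 95 °C. Equal amounts are run immediately in neighbouring lanes.

A genuine band is identified by its absence from the deletion strain, and the treatment that shows it best is used for the time course. If neither works, she should examine unboiled membranes and establish a detection limit before reporting ComFC as not detected.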